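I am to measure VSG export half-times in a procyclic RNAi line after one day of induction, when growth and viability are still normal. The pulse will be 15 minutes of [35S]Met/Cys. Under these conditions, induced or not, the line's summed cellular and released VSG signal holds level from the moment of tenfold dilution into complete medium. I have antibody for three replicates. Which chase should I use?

The obvious worry is that silenced cells are dying, but they are healthy at one day.

I am also trusting a reduction to act as a full stop, and leftover activity can spoil such a baseline. In some related lines, labeling outlasts dilution by up to half an hour, hiding precursor loss and calling for cycloheximide. That would make the summed signal climb, however. Mine stays level in both cultures, so dilution suffices.

I'll add nine volumes of prewarmed complete medium without drug, mix, and chill the zero sample immediately. I'll immunoprecipitate cells and medium over four hours, fit the full-length fraction from three biological replicates to exp(−kt), and report ln(2)/k with its confidence interval.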